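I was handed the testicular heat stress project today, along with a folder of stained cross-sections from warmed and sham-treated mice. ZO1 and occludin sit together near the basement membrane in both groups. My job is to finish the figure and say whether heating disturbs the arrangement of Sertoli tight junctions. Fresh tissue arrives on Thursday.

What would a torn network look like in these pictures? It could give the same basal spots, because I am seeing it edge-on. So I cannot even write "grossly intact." I need to look down onto the tubule wall. On Thursday I will tease out tubules, stain them whole for ZO1, and take confocal stacks in several regions per mouse. My maximum projections must omit the opposite wall, which could mask gaps. Then I can ask whether each cell's outline closes. If the shams look broken too, I will suspect my preparation.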